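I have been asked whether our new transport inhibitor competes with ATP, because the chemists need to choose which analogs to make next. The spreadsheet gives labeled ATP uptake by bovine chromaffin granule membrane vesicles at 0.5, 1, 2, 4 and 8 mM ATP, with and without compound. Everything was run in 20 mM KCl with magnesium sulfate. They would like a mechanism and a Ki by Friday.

The chloride concentration that gives maximal uptake in these vesicles rises roughly linearly with ATP. Our 20 mM is probably near the peak at high ATP but inhibitory at low ATP. A direct fit would mix that shift with substrate saturation, giving a Km specific to this buffer and possibly a misleading mechanism. I need new measurements.

First, I will hold each ATP concentration steady with creatine phosphate and creatine kinase. Pyruvate kinase is unsuitable because roughly 20 µM phosphoenolpyruvate halves uptake.

Next, I will count every anion, including chloride from pH adjustment and any bromide, which acts similarly at lower concentrations. Sulfate or phosphate at around 3 mM costs half the uptake, so I will switch to magnesium acetate and balance salts with gluconate.

Then comes the essential work. At each ATP concentration, I will test 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride. Each needs a matched bafilomycin blank subtracted, since over a third of the signal can be independent of the pump.

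I will locate the peaks and fit optimal chloride = a + b × [ATP], staying within my measured range. I expect about 5 mM at 1 mM ATP, and perhaps 10 to 20 mM at 4 to 8 mM.

Oxonol V will check the driving force. Most potential should survive where high chloride abolishes uptake, so the remedy is less chloride, and ammonium or nigericin will not help. Separately, chloride-free potassium acetate with nigericin should support substantial uptake, since chloride is not essential.

Finally, I will repeat the inhibitor series at each optimum, check whether the compound moves the peak, and report an apparent Ki with its conditions. My expected values rest on limited bovine data, and the shift's cause is unknown, so I will also check it at matched free magnesium before claiming competition.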